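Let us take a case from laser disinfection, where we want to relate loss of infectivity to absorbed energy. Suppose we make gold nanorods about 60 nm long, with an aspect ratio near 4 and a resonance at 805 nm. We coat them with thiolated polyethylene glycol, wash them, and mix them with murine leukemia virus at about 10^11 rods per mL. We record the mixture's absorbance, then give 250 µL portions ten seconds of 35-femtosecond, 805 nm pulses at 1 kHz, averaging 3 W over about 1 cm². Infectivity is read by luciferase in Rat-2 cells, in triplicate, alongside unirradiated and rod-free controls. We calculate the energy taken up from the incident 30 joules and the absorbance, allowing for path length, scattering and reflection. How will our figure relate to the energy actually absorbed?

The detail that matters is the energy in each pulse. At 3 W and 1 kHz, we deliver 3 mJ/cm² far faster than a rod can shed heat. A resonant rod of this size has an absorption cross-section of a few thousand square nanometres, so it could take up roughly 100 femtojoules per pulse. It contains about 2 × 10⁻¹⁶ g of gold, which needs only about 40 femtojoules to heat and melt. Saturation and unfavourable orientation will spare some rods on a given pulse, but reshaping begins below full melting, the rods tumble between pulses, and we fire ten thousand times.

We should therefore expect the rods to shorten towards spheres early in the exposure, probably within the first second. Their resonance will move from 805 nm towards 520 nm, leaving the sample much more transparent to the laser. The polyethylene glycol coat cannot prevent this, and our unirradiated and rod-free controls do not correct for it.

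Our figure will thus be a substantial overestimate, possibly by tenfold or more, because it applies the starting absorbance to all 30 joules when most of that light arrives after the absorber has changed. Any loss of infectivity per absorbed joule will be correspondingly understated. To get a usable value, we should record incident and transmitted power throughout the exposure against a rod-free blank and integrate the loss, then take a spectrum afterwards to confirm the reshaping.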